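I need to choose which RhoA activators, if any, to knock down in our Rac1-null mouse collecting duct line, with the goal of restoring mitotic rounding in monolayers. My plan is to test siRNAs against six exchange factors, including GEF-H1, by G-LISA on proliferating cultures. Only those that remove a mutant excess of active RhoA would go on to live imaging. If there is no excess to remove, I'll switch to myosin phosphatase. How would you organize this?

Change the cultures you screen, or you will discard a knockdown that works. Proliferating Rac1-null cultures give normal RhoA readings despite high phospho-myosin. Their excess RhoA activity appears after G2 arrest with RO-3306, and in that condition GEF-H1 knockdown abolishes both it and the excess myosin phosphorylation.

1. Transfect both genotypes, including a non-targeting control, and verify knockdown.
2. Screen after 20 hours in 2 µM RO-3306. Lyse straight from the block, since released mutants reach mitosis sooner than controls.
3. Alongside, run asynchronous cultures and G1/S cultures, the latter given 2 mM thymidine twice for 18 hours with a 9-hour break.
4. In spare G2 wells, confirm matching enrichment by DNA content and cyclin B1, and make sure mutant phospho-histone H3 is no higher.
5. Calculate mutant RhoA activity relative to control for each siRNA within each condition.

Rank the siRNAs on the RO-3306 results. Take GEF-H1 to imaging first, because its knockdown restores rounding in these cells, and use 1 µM Y-27632 as your positive control for rescue.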